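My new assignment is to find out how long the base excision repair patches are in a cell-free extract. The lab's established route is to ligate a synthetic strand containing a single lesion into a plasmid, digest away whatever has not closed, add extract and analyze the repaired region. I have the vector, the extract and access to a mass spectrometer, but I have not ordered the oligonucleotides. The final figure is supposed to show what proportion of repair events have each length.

What will the extract actually receive? Coming out of a ligation, my plasmid will be relaxed. That matters greatly in Xenopus egg extract, where relaxed DNA gives almost exclusively one- and two-nucleotide patches while supercoiled DNA gives mostly longer ones. Repeating the relaxed reaction would only make a misleading ceiling look convincing. Nor can I count on endogenous topoisomerases to erase the difference. The effect seems small in human extract, and the evidence is thin overall, so I have to test it in mine.

First comes the oligonucleotide order. I want several downstream sequences, because lower GC content can lengthen patches. I will put ¹³C/¹⁵N purines into the lesion strand and watch them disappear, which makes endogenous dNTP dilution irrelevant. Upstream and downstream labels go into separate constructs, or I could mistake a patch extending 5′ for a single-nucleotide event.

Next comes the essential split. After exonuclease cleanup, half of each construct gets gyrase plus ATP at 37°C for about three hours, and half gets a mock incubation. Both are phenol-extracted and precipitated. I will check them on agarose without intercalator, since ethidium makes the two closed forms hard to distinguish.

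Then I will repair them side by side, beginning around 150 nM DNA and 1.5 µg/µl extract protein and adding a second extract concentration. The lesion stays uncut, as pre-incision pushes repair toward one nucleotide. A time course over an hour or so should establish completion.

Finally, I will excise the fragment and record negative-ion electrospray spectra. Mass is charge × (m/z + 1.008). Each replaced heavy purine removes about 15 Da, and a U-to-T change adds 14 Da. Each product's height over the total product height gives its proportion, with fully unlabeled products providing only a lower bound on length.

Every panel will specify topology, sequence and extract concentration. If I manage only the relaxed form, my conclusions will cover only that form.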